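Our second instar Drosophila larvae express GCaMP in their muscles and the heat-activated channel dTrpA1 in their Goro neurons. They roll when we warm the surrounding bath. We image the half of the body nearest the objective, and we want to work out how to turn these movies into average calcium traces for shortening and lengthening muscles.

A roll carries contraction around the body, so a half-depth section shows muscles either entering or leaving the bend. Larvae roll toward nociceptive input, so exciting nociceptors through the objective would favor entering views. Here, bath heat activates Goro neurons downstream, giving no cue to the objective's position. Ordinary sorting and averaging therefore apply.

If the ventral midline is centered at t0 and again after time T, the fraction of the rotation completed is (t − t0)/T. Average ΔF/F against that fraction, separately for shortening and lengthening views.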